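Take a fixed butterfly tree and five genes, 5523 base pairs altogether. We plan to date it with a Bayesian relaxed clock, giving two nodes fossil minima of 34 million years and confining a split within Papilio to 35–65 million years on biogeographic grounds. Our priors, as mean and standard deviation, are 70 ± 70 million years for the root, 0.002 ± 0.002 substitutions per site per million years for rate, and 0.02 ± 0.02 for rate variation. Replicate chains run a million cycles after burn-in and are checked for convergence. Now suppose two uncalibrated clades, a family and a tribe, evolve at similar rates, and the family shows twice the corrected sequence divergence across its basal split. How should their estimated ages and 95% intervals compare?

Corrected divergence across a split is approximately twice the rate multiplied by the age. At similar rates, twice the divergence therefore implies twice the age, and a relaxed clock should largely preserve that ratio.

The priors could compress it if they imposed a tight ceiling on deep nodes. However, a root prior of 70 ± 70 million years allows ages well above 100 million, the rate prior is similarly broad, and the fossils impose only minima. The rate-variation prior permits differences among lineages, but a large distortion would require it to assign substantially different rates to these two clades, which the data give little reason to do.

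The more important limit is the absolute timescale. Although 5523 sites can estimate branch lengths fairly well, they cannot separate rate from time. That depends heavily on the Papilio constraint, which spans nearly a factor of two. Its uncertainty acts multiplicatively on both ages, and longer chains will not remove it. An incorrect biogeographic assumption would shift both dates together while leaving their ratio much the same.

The family should thus come out about twice as old as the tribe, with a 95% interval roughly twice as wide in millions of years and similar, or slightly narrower, relative to its age. As a rough illustration, a tribe at 40 million years (29–54) might accompany a family at 80 (59–106). Any overlap would not undermine their order, because the estimates rise and fall together. Calculating their ratio in each posterior sample gives the more precise comparison.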